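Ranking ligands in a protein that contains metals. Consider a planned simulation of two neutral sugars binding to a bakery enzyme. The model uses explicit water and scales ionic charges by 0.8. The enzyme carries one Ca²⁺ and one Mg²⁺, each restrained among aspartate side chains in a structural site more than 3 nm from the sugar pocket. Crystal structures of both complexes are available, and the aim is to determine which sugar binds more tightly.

How carefully an ion must be parameterized depends on its role in the calculation. When the quantity sought is a carboxylate's preference between Mg²⁺ and Ca²⁺, a common factor of 0.8 can underbind calcium and falsely favor magnesium by about 3 kJ/mol. Such work calls for checking each ion against experimental acetate binding.

In this enzyme, both metals are restrained placeholders far from the pocket. Neither binds, leaves or replaces the other, so their affinities do not enter the comparison between sugars. Recalibrating them would refine a quantity that the answer does not use.

The ordinary relative free energy procedure therefore applies. Neutralize and equilibrate the system, keeping the metal restraints identical in both end states. Transform sugar A into sugar B once in the pocket and once in water, and calculate ΔΔG = ΔG(pocket) − ΔG(water). A negative value favors B. Check overlap between neighboring states and agreement between independent repeats.

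Keep the factor of 0.8 for both metals, and spend the computing time on sampling the sugars and pocket waters.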